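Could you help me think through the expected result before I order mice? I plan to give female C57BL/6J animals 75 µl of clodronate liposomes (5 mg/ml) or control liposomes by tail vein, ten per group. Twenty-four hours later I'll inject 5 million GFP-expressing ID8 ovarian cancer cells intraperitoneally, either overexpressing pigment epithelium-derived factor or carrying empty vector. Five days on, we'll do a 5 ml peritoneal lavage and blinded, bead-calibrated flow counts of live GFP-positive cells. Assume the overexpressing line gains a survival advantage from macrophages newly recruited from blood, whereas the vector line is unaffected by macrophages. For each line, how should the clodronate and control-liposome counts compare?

I start with where the liposomes go. Given intravenously, they remove blood monocytes and macrophages in the liver, spleen and marrow, while largely sparing resident peritoneal macrophages. That suits an advantage that depends on recruitment from blood, and the monocyte supply should be low when the tumour cells arrive.

Could clodronate kill the ID8 cells directly? That would not cancel against control liposomes, which lack the drug. But the dose is only about 0.375 mg, given into a different compartment a day earlier. The liposomes are mostly cleared by phagocytes within hours, and released clodronate enters cells poorly and is quickly excreted or bound to bone. Too little should reach the tumour cells to matter. Direct toxicity should also lower the vector counts, so I have a check built in.

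I take monocyte recovery more seriously. After a single, modest dose, inflammatory monocytes begin returning within roughly two to three days, so recruitment will not stay blocked for all five days after implantation. To erase the difference, though, late arrivals would have to make up for the missing early support. They cannot rescue cells that have already died, and they need time to accumulate and differentiate. I therefore expect recovery to shrink the effect without abolishing it. Staining the same lavages for CD11b, Ly6C and F4/80, and checking blood monocytes at implantation, would help me interpret its size.

For the PEDF-overexpressing line, I expect fewer live GFP-positive cells with clodronate than with control liposomes, falling towards the vector level but possibly remaining above it. For the vector line, I expect about the same counts with either treatment. The PEDF advantage should therefore be clear in control-liposome mice and reduced in clodronate-treated mice, and that difference between the lines' responses is the comparison I would test.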